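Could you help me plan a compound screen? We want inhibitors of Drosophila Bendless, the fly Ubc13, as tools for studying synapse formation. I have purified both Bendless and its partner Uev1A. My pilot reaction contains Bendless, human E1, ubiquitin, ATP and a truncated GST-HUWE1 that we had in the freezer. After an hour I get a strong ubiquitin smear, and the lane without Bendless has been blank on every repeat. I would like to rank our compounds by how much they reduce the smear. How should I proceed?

The usual approach is to treat the complete reaction as full activity and the no-E2 lane as zero, but that difference may not measure E2 catalysis. Omitting Bendless removes the protein as well as its chemistry, and truncated HUWE1 can build chains with an E2 variant that cannot be charged. The evidence is narrow and the mechanism unknown, but if it applies here, you could miss real inhibitors. Repeats will not tell you, so validate the readout first.

1. Test charging without ligase or Uev1A, since partners can deplete the charged band. Incubate 300 nM E1, 2.5 µM Bendless, 20 µM ubiquitin and 5 mM ATP in magnesium-containing buffer for up to ten minutes at room temperature. Look for a band about 8.5 kDa above Bendless on a nonreducing gel that disappears on reduction.

2. Change the catalytic cysteine to alanine, because serine can still accept ubiquitin. Purify this mutant identically, and confirm that it folds but does not charge.

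3. Compare mutant and wild type at equal concentrations, beside reactions lacking E1, E2, ligase or ATP. Blot reduced samples for ubiquitin. The mutant lane matters most, so give up other omissions first if space is short.

4. Repeat the comparison with a compatible RING ligase, such as RNF4, which depends on the E2's own chemistry.

5. Run the ligase reactions with and without Uev1A. The partner generally enables K63 chains, but its effect is not consistent across systems. Before calling any condition inactive, check for monoubiquitination and free chains, including di-ubiquitin near 17 kDa.

Start screening once Bendless charges and you have a reaction whose product requires its cysteine, using the mutant as your baseline. If the mutant also smears, Bendless may still be active, but that reaction cannot show it. Try shorter incubations, lower concentrations or full-length ligase, switch to a validated RING reaction, or follow discharge of purified, charged Bendless onto the ligase without E1.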